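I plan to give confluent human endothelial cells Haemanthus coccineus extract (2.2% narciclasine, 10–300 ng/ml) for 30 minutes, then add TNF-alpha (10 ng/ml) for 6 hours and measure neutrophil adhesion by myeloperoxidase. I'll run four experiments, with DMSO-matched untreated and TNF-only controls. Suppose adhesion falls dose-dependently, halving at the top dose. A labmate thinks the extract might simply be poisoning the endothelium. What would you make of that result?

Narciclasine inhibits ribosomes, so its toxicity depends on dose and time. Your top dose contains 6.6 ng/ml, roughly 20 nM, for six and a half hours. Could that kill enough cells to halve adhesion? Tens of nanomolar can suppress dividing cells over days, but yours are confluent and briefly exposed, and sensitising them to killing by TNF generally takes a much stronger block of protein synthesis. Poisoning therefore seems unlikely, and a viability stain on top-dose wells with TNF would answer your labmate cheaply. I'd read the result as dose-dependent inhibition of TNF-induced neutrophil adhesion, reaching about 50% at 300 ng/ml, with the mechanism still to be worked out.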